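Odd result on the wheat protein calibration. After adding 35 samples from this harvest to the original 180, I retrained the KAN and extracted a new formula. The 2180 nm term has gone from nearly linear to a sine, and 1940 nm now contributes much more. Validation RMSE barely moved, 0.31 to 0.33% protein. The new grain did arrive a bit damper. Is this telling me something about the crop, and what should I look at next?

Probably not. KAN formulas often change between fits, in pykan even with identical data and seed, and a sine can be almost straight over a short range. The 1940 nm change could be real, but that is a water band, so it points to damper grain rather than different protein.

1. Overlay the old and new 2180 nm terms across your measured range. If their shapes match, fix the term as linear and refit.
2. Save both formulas, since rerunning may not recover them. Retrain with five to ten seeds, with and without the new samples, using one validation set. For three seeds, repeat the extraction about six times to see how much conversion alone varies. Trust only changes that consistently follow the new grain.
3. Plot the 1940 nm contribution and protein residuals against oven moisture, and confirm that all reference proteins share one moisture basis.

Also run the old formula on the 35 new samples. If it gives about 0.3% RMSE without bias, keep using it.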